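How dead is a "dead" mutant? I have been reading about TAPBPR, which helps MHC-I immune proteins load peptides. Its TN6 variant cannot grip folded MHC-I, yet in excess it still gets MHC-I to the surface of chaperone-deficient cells, probably by acting before folding is complete.

Then there is the β2 adrenergic receptor. A mutation said to disconnect it from signalling leaves a sizeable calcium response, probably because high expression and amplification compensate. In both cases, a small edit spares enough function to spoil a negative control.

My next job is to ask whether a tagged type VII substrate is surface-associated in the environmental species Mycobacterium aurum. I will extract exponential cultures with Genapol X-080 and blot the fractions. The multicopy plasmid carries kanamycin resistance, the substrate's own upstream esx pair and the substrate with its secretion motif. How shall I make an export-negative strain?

My instinct is another small edit, but that leaves nearly the whole protein available for other interactions. A motif mutant would be my TN6, and extraction my forgiving assay. I could end up calling a true surface band nonspecific.

In M. marinum, a motif tyrosine substitution can abolish the supernatant band and leave the Genapol band intact. Possibly the Esx proteins provide targeting information, since deleting them removes both bands. I couldn't have deduced that from my reading, and one substrate in another host only justifies suspicion.

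I will delete both esx genes, keeping the promoter, ribosome-binding site and tagged substrate unchanged. Then I will blot cells, supernatant, extract and pellet beside the intact construct. I will trust the deletion only if it makes clearly detectable substrate, with none in either supernatant or extract.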